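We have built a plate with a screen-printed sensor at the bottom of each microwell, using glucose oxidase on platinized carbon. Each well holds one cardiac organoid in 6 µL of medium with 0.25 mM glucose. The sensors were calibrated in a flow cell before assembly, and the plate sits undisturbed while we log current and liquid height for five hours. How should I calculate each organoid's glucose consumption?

Your sensors detect hydrogen peroxide, which can collect in stagnant wells and conceal consumption. Add enzyme-free electrodes and organoid-free wells. Keep your calibration if the former show little current and the latter read correctly, allowing for evaporation.

If peroxide is substantial, multiply background-subtracted current by the fraction of volume remaining and fit a·exp(−kP·t) + c·exp(−kt). Measure kP separately in peroxide-only wells. From k, subtract the enzyme's contribution, approximately slope/(Faraday's constant × initial volume) for thin coatings. Multiply by the remaining glucose, initial amount × exp(−kt), to get consumption. This estimate is little tested, so assay some wells too.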